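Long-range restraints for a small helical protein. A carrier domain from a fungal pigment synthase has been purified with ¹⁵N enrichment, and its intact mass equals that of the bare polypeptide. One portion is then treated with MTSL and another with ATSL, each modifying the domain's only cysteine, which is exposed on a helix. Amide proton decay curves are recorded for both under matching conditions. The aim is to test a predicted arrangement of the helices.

A difference between two relaxation rates isolates the effect of an unpaired electron only if both samples populate the same conformations. With carrier domains, this requirement deserves particular attention when the probe is attached to the phosphopantetheine arm. There, exchanging MTSL for ATSL can make the arm stick in two slowly interconverting states, so that a chemically pure sample gives doubled resonances. Ascorbate reduction of the nitroxide sample is the preferred reference for that arrangement.

The mass of the present domain shows that it never acquired an arm. Its probe sits on a conventional surface site, where ATSL is a standard control, and the existing pair of datasets can be analysed normally.

Begin with the usual inspection against the unmodified protein's spectrum, looking for one peak per amide and only small local shifts. Fit each decay to I(t) = I(0)exp(−R₂t), and subtract the ATSL rate from the MTSL rate to obtain Γ₂. Since Γ₂ scales with the average inverse sixth power of distance, the predicted fold should place the most strongly enhanced amides nearest the probe, allowing for its side-chain motion.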